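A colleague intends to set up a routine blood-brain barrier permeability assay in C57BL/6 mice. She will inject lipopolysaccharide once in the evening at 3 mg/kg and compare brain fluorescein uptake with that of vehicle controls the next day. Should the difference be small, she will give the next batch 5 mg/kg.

The fallback needs changing. Where 3 mg/kg gives too little leak, 5 mg/kg may kill mice without providing a workable assay. Injecting 2 mg/kg intraperitoneally two evenings running produces leak, and deaths appear uncommon. As results vary by laboratory, she should first compare this with her single injection in a small pilot, with matched controls and approved humane endpoints, recording survival and uptake 24 hours after the last dose. She should keep one injection if it gives clear, survivable leak, and switch if only the two-evening schedule does.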